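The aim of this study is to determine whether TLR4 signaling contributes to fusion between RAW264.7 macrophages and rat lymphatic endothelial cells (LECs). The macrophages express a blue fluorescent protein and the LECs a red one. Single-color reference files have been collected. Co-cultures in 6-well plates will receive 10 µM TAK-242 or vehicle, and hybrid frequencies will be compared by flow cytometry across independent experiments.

The primary comparison will use serum-free cultures. Ordinary growth medium holds fusion near background, leaving an inhibitor almost nothing to reduce and inviting a false negative.

Each well will receive 50,000 macrophages and 125,000 LECs in DMEM with 5% FBS. Following overnight attachment and three rinses with calcium- and magnesium-free DPBS, treatments will begin in low-glucose DMEM supplemented with 1% fatty-acid-free, low-endotoxin BSA. Serum and endothelial growth factors will be withheld for five days, including during any partial medium change.

Parallel wells will be sampled daily. The endpoint is 100 × dual-labeled events / all red events among live single cells on day five, compared between treatments within each experiment. Vehicle wells should reach a few tens of percent and clearly exceed a 10% FBS control before inhibition is interpreted. TAK-242 is expected to remove about three quarters of the signal.

Monocultures mixed at harvest will define background, and starved monocultures will track viability. Because engulfment inflates counts, imaging must verify evenly shared labels and multiple intact nuclei. Conclusions will apply only to rodent cells under culture stress.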